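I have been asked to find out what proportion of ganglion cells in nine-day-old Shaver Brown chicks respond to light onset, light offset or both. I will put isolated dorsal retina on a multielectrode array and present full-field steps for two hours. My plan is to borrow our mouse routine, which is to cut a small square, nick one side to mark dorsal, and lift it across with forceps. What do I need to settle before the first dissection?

The mouse routine is the thing I need to change. In chick retina, experience at the bench is that corners tend to start spreading depression. At a few millimetres per minute, one wave could suppress my whole piece in a minute or two, and I would be counting perfectly good cells as unresponsive. Whether corners are vulnerable through their shape or through being cut and handled is unsettled, but minor injury does trigger waves. So I want a rounded outline and very little contact.

I will follow this order on the day.

1. I will dissect under infrared light in oxygenated Ringer, adding 0.4 mM MgSO4 to the base 2 mM.
2. After halving the eye and removing the vitreous, I will take a central dorsal slab of roughly 4 × 4 mm, clear of the pecten, optic disc and area centralis. It can still be square here.
3. I will flatten it on filter paper, ganglion cells down, and blot briefly from underneath. Then I will peel off the sclera, choroid and pigment epithelium, resubmerge it and free the retina.
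4. I will cut a piece 2–3 mm across and round every corner. As precautions, I will leave out folds even at the cost of area, and replace the nick with a drawing.
5. The piece will travel on a spoon, with forceps only guiding it. Anything they damage gets trimmed away in the chamber.
6. I will brush it onto the array with ganglion cells down, wick away the fluid, and add Ringer the moment it meets air.
7. I will allow about 30 minutes for attachment and perfuse normal Ringer at 37 °C.

A good preparation should give me several hours, though rounding by itself is not a demonstrated improvement. I will prepare every piece this way, watch for a creeping milky front, and score a cell as unresponsive only while the piece's flash responses are stable.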